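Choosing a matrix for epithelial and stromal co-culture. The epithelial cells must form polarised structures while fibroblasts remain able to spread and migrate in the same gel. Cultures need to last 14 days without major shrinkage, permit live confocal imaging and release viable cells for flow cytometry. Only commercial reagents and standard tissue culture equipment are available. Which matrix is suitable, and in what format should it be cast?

I would use rat tail collagen I at 2 mg/mL final with 25 to 30% growth factor reduced Matrigel or an equivalent. Collagen lets fibroblasts spread and migrate, while the laminin supports epithelial polarity.

Cast 50 to 80 µL in the 10 mm recess of a glass-bottom dish. To resist shrinkage, anchor the gel by pretreating the glass with poly-D-lysine, then 0.1% glutaraldehyde, and washing thoroughly. Neutralise the collagen on ice before adding Matrigel and cells. Start with 200,000 epithelial cells per mL, as small clusters, and 50,000 fibroblasts per mL. Set for 45 minutes at 37°C and feed every two days, keeping serum low. Image the lowest 200 µm, ideally with a water immersion objective.

For flow cytometry, digest with 1 mg/mL collagenase plus dispase for 30 to 45 minutes at 37°C, followed by brief TrypLE and DNase treatment. Check that your surface markers survive this.

Contraction is the main risk, so pilot three fibroblast densities for the full 14 days. If gels shrink, reduce fibroblasts or raise collagen to 3 mg/mL. If polarity is poor, raise Matrigel to 50%, using a collagen stock strong enough to keep 2 mg/mL final, since diluting the collagen can soften the gel despite the extra Matrigel. A commercial protease-degradable PEG gel with adhesion peptides and laminin resists shrinkage better, but costs more and needs more optimisation.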